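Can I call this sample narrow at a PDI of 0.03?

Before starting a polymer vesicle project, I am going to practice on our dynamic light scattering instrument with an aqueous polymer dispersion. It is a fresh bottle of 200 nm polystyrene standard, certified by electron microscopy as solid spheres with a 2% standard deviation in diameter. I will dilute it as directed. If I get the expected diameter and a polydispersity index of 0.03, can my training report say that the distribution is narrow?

Yes, it can. The ordinary reading of the polydispersity index (PDI) is right for this sample.

A low PDI causes trouble when it is the only evidence for the uniformity of something like a self-assembled vesicle batch. In water, PHPMA block copolymers can form a mixture of spheres and vesicles that reads below 0.1, just as uniform vesicles do. Someone holding such a batch knows neither which shapes are present nor how widely their sizes vary, and needs electron microscopy and X-ray scattering to find out.

Your bottle contains one kind of solid sphere, with a certified spread of 2%. Both the shape and the width have been established independently of light scattering. Polystyrene beads are also rigid at room temperature, so diluting them as directed does not rearrange them into other shapes. There is no unknown mixture for the PDI to conceal, and 0.03 is the sort of value a good standard gives.

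Run the measurement as planned, and report the diameter and PDI as showing a narrow distribution in agreement with the certificate.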